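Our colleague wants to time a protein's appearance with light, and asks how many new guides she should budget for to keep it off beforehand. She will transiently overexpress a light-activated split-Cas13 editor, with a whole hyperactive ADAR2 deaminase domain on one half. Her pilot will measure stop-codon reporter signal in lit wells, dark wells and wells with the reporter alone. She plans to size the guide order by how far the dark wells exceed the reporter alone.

Ordering more guides for a brighter dark signal assumes that guides cause it. Overexpressed ADAR2 E488Q/T490A restores some reporter signal without a guide or Cas13, although guides and split sites also affect background. Its share of her leak is unknown, so she should add wells containing the reporter and deaminase-bearing half, with no guide and comparable deaminase expression. If these reproduce most of the dark signal, she should budget for comparing deaminase variants in light and darkness, expecting quieter ones to give less induced signal too. Hold the order until then.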